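A psychologist studying feelings of detachment would naturally assume that a nature video leaves a control group unchanged. Watched alone in dim light, though, it produces some detachment of its own, possibly through passive immersion. The procedure being tested then looks weaker than it is.

Microscopists make a similar assumption about molecular force sensors with one attachment point removed. These should feel no pull, but can give a higher reading than the working sensor, perhaps because they stick where they shouldn't. The calculated force comes out below zero. Both fields have chosen a starting line that their own control has shifted, and users of our plate reader can do so too.

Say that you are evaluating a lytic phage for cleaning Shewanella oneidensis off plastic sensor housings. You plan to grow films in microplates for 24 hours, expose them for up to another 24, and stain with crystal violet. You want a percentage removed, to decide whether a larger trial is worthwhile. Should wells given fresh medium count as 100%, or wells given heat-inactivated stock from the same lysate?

The heated stock is your video, or your clipped sensor: closely matched, but never shown to be neutral. There is one difference. The video moves people in the same direction as the treatment and hides its effect, whereas a control that builds film opposes a cleaning agent and exaggerates it. If heated stock added a quarter to the staining, a phage that did nothing would earn 20% removal.

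We recommend the medium wells. Heat-inactivated phage stock can raise Shewanella biofilm by an unexplained route, although not every laboratory finds this. To check your lot, include live stock, equally diluted heated stock and medium, at 10 µL per well, for every staining time. Subtract blanks, divide both stocks by medium from the same experiment, and list the heated result as a treatment in its own right.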